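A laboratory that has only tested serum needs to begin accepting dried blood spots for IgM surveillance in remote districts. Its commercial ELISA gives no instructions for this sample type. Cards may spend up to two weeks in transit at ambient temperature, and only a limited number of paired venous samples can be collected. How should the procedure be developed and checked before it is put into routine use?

Treat this as a modified assay, developing the elution on laboratory-made spots and saving the scarce patient pairs for the final comparison. First check with the manufacturer and reference laboratory for an existing protocol. Make spots by mixing archived negative, weak and strong positive sera 1:1 with washed group O red cells, spotting onto Whatman 903 or equivalent, and drying for at least four hours.

Aim to match the kit's final serum dilution. A 6 mm punch holds roughly 5 µL of serum, so eluting in 250 µL gives about 1:50. Start with kit diluent overnight at 4 °C, then shake, spin and dilute as needed, retaining any IgG absorption step. Compare two or three dilutions against the source sera, including blank paper. If background is high, try extra washes or PBS with 0.05% Tween 20 and 5% skimmed milk.

Next, hold cards for 0, 7, 14 and 21 days at room temperature, 37 °C and 45 °C, sealed with desiccant, and include a humid set. Test them together against frozen cards. Weak positives matter most, and they should stay positive with no more than about 20% signal loss. Check precision over five days, aiming for a CV below 15 to 20%.

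Then fix the procedure and acceptance criteria, and test paired finger-prick spots and sera blind, sending the cards by the real route. Aim for 30 to 50 positives and at least 50 negatives, including other febrile illnesses. Report positive and negative agreement with confidence intervals, remembering that even 30 out of 30 has a lower limit near 88%. If pairs fall short, supplement with laboratory-made spots, reported separately. Any adjusted cutoff needs confirming on independent samples, and a wider equivocal zone with serum follow-up is often safer.

For routine use, train collectors to fill and fully dry the circles, supply desiccant and humidity indicators, and reject damp, layered or underfilled spots. Elute weak positive and negative control spots with every run, and keep collecting occasional pairs through the first year.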